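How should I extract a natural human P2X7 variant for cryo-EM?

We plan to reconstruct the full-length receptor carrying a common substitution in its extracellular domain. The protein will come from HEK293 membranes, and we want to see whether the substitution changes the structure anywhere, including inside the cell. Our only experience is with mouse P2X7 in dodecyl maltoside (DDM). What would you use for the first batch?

Best answer: Start with 40 mM DDM and about 17 mM cholesteryl hemisuccinate (CHS) Tris salt, roughly double the mouse recipe's CHS. Unlike mouse or rat P2X7, wild-type human P2X7 prepared at low CHS can reconstruct well everywhere except the cytoplasmic domain. Whether low CHS is to blame is unsettled, but the richer extraction gives maps that include this domain. That applies to wild type and may not transfer, so check your variant by 3D classification focused on the cytoplasmic region. Add the extra CHS at extraction only, and keep your other mouse buffers.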